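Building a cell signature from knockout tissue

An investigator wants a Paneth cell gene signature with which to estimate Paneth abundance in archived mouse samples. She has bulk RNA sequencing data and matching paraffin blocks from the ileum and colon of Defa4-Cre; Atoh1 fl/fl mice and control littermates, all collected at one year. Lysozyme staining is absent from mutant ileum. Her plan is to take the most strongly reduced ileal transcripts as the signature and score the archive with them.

A constitutive Cre model can lose its cell type specificity with age while keeping its regional specificity. This cross serves as a Paneth ablation model at 6–10 weeks, but older animals show general secretory loss in the small intestine. A signature drawn from year-old mice would probably include mucin and hormone genes, and every later estimate would then confuse Paneth abundance with that of other cells. The tissue must be characterized before genes are selected.

1. Define the widest plausible loss. The promoter points to Paneth cells, but goblet and enteroendocrine cells also require Atoh1. Plan around the longer list.

2. Make a prediction for each region. From about six months, anticipate an enterocyte-dominated ileum with all three lineages reduced or gone. Anticipate an ordinary colon, containing colonocytes and goblet, enteroendocrine and tuft cells but no Paneth cells.

3. Consider ileal tuft cells on their own. They have an Atoh1-independent route of development, so their survival does not show that other lineages are intact.

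4. Take a census. Add MUC2, chromogranin A and DCLK1 to the lysozyme stain, using each animal's colon as the positive control for the additions. Tally cells per crypt-villus unit in young and old mutants and in controls of matching ages. Intermediate ages help locate the transition.

5. Name the signature after the cells actually missing. Broadly depleted ileum yields a general secretory signature. A Paneth signature requires young animals with verified selective loss, and should be checked by an independent approach. Cre-activated diphtheria toxin A ablation is suitable because killed cells cannot persist as mutant clones.

Support for this progression is slight and descriptive, and comes from mice that also overexpressed TNF. Six months is therefore a planning guide, and the census must establish timing and extent locally. The pattern should not be presumed for other drivers, other floxed genes or brief inducible deletions.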